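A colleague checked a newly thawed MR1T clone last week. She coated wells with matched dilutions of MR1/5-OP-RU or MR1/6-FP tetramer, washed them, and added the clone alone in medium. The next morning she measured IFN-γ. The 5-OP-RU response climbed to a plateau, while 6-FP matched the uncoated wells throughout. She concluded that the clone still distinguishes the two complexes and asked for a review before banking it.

Her conclusion is sound. There is a setting in which a negative result like this should not be relied on, namely when soluble tetramer is subsequently given to dendritic cells. Those cells take up the reagent and can transfer its cargo to their own MR1, and at high concentrations MR1/6-FP can then stimulate a clone that ignored it on plastic. That effect is known from one clone, and its cause is unsettled.

Her wells, however, held only washed, immobilized tetramer and T cells. No presenting cells were added, so she measured direct recognition, which is exactly what she claims. The flat 6-FP series can be read as an ordinary negative control.

She should finish the analysis as usual, taking uncoated wells as background, plotting both series and fitting a four-parameter logistic curve to the 5-OP-RU values. The EC50 should be labeled as a coating concentration, and 6-FP reported as inactive over the tested range. She needs no additional coculture controls and can go ahead and bank the clone.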